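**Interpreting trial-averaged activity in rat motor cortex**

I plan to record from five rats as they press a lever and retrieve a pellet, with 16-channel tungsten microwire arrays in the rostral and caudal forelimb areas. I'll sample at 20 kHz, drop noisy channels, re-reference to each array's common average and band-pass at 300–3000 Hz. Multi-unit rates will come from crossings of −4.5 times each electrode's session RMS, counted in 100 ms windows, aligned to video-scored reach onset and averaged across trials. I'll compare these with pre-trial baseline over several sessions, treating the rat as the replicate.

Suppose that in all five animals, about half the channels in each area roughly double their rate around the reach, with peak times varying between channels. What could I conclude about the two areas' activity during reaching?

Unsorted crossings pool nearby neurons with some noise, so could non-neural events produce this pattern? Steady noise adds a background count that dilutes a fold change. Movement or chewing artefacts could follow the task, but they tend to strike an array's channels together, and common-average referencing removes much of that shared signal. They are a poor explanation for increases on half the channels, peaking at different times, in every rat.

You could conclude that both the rostral and caudal forelimb areas consistently increase their local population firing around the reach, with about half the sampled sites roughly doubling their multi-unit rate and different sites peaking at different points in the movement.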